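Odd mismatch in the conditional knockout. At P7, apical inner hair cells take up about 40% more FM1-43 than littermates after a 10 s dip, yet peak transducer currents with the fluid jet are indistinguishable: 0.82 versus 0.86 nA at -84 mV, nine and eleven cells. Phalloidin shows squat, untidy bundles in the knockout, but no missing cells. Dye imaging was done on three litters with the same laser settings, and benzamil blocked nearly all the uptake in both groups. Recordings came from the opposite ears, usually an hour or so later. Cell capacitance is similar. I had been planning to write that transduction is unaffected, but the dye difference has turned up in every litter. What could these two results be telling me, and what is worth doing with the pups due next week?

I see two good explanations. More transducer channels may be open at rest in the knockout. A brief FM1-43 dip mainly reports resting entry, whereas a saturating jet measures maximal current. Raising resting open probability from 5% to 7% could explain both results. Alternatively, if those untidy bundles have extra or thickened rows, the jet may move them poorly and miss a larger maximum. For now, write only that "jet-evoked currents were similar."

Check your existing traces for the current shut off by inhibitory deflection, divided by the full transducer range. The difference might be only 15 to 20 pA, so average sweeps.

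Next week, working blind to genotype, I would:

- Test for missed current with a step toward the tallest row between two identical sine bursts, since driving harder can split the rows. A second-to-first response ratio above one, exceeding littermate and no-step ratios, suggests an underestimated maximum.
- Measure resting open probability with the largest safe stimuli in both directions, then confirm it from the holding current shift in 100 µM benzamil. Zero the jet's standing pressure, which can bias bundles.
- Match calcium between dye and recording solutions, ideally at 1.3 mM, because lower calcium opens channels.
- Alternate which assay comes first, since fragile knockout bundles could lose extra current during that hour.

If resting and maximal currents match, measure membrane potential with a potassium internal, since more negative cells take up more dye. If that matches too, compare whole-cell fluorescence from z-stacks to exclude a focal plane effect, then consider altered dye permeability.

Analyze by animal, and fix some tissue to count rows by scanning electron microscopy, because the bundle defect deserves describing either way.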